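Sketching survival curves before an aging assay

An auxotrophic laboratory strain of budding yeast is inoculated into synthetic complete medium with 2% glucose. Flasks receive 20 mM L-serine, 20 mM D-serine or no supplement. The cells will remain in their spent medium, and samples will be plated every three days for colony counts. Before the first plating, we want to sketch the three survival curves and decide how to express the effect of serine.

Such curves arise as nondividing cells gradually lose the ability to form colonies, with each count expressed as a fraction of the first stationary-phase count. It is tempting to draw D-serine on top of the untreated curve, since it cannot replace L-serine as a nutrient. Draw it in the middle instead, with L-serine surviving longest.

Under these conditions, D-serine gives no evident benefit at 5 mM but extends lifespan at 10–30 mM. Its mechanism is unknown, and at 10 mM it works without changing medium pH. Excluding familiar mechanisms therefore does not establish inactivity.

Calculate three differences in mean lifespan, each with a confidence interval:

- L minus untreated is the total benefit.
- D minus untreated tests whether the control is inert.
- L minus D is the stereospecific advantage.

Reporting only the last would understate what L-serine does. Repeat the comparisons at 5, 10 and 30 mM, and test any pathway mutants at every dose. The expected ordering rests on one strain in one medium, so use this series to locate your own threshold.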